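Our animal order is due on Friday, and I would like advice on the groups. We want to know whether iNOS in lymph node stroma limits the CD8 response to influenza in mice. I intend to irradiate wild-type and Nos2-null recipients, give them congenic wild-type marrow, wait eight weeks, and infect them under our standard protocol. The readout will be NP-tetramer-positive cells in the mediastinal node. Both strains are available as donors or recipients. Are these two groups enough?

Add uninfected animals for each chimera type, so that you can verify that its nodes swell on infection. Swelling largely reflects trapping of circulating lymphocytes, including NP-specific precursors. Irradiated Nos2-null hosts can lose this response even though intact knockouts keep it. Your two groups could then suggest that iNOS supports expansion when it actually suppresses it.

1. Order both chimera groups plus unirradiated mice of both genotypes, with infected and uninfected arms throughout. If affordable, also give both hosts knockout marrow. Knockout-into-knockout mice reveal whether transplantation preserves the original phenotype.
2. Pilot a harvest time when specific cells are detectable but have not yet left the node. Sample blood and spleen later, when a difference may have moved there.
3. Dissect the same nodes from every mouse. Record total cells, bystander lymphocytes, and the number and frequency of tetramer-positive cells.
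4. Analyze swelling first. In every group, divide the geometric mean cellularity of infected mice by that of uninfected mice, and repeat for bystanders alone. Fit log count against group, infection and their interaction, and inspect the interaction's confidence intervals. A wide interval spanning zero does not establish similar trapping.
5. If trapping is comparable, compare specific counts. An increase in knockout hosts resembling that in intact knockouts supports suppression by radioresistant cells, which include some leukocytes as well as stroma.
6. If a ratio sits near one while controls swell, call the stromal contribution unresolved. Even equal specific counts could conceal opposing effects, and frequencies cannot repair unequal priming. Move to stromal conditional deletion, or coculture each stromal genotype with fixed numbers of T cells and dendritic cells, remembering that culture may overstate suppression.

The evidence for this defect comes from few mice, so your own uninfected arms are the test of whether it occurs in influenza. Keep the intact groups even if swelling looks normal, since chimeras can differ from them in other ways.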